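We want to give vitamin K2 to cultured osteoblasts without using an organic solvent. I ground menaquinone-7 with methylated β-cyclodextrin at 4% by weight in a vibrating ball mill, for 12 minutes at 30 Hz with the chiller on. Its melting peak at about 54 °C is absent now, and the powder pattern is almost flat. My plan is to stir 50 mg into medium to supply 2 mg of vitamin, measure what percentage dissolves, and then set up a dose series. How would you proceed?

Begin by finding out how much menaquinone-7 is still in the powder. It is a sensitive, low-melting molecule, and your chiller cannot prevent momentary hot spots between the balls. Decomposition could explain your traces as well as complexation does, and you would then mistake missing vitamin for poor solubility or weak activity.

Protect three fresh samples from light, extract them, and run HPLC with some unground mixture as a control. Express the result as milligrams of intact vitamin per milligram of powder. If it is close to 0.04 once moisture is considered, keep your 50 mg. Otherwise, weigh 2 mg divided by your value, so that 0.025, for example, would call for 80 mg. Such losses are not well mapped across compounds, so no standard factor applies.

Follow up a low value with a longer extraction and an assay of equipment rinses. If plenty remains unaccounted for, try a freeze-dried or spray-dried preparation and assay that too. Simply adding more would expose your cells to any degradation products and to extra methylated cyclodextrin, which strips membrane cholesterol.

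Finally, verify that the medium and undissolved residue together contain the dose you calculated.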